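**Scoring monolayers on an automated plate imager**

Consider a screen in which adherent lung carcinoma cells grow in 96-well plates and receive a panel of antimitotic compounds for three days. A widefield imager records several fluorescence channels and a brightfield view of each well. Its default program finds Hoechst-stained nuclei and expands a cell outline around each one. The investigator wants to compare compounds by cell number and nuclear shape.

A cell can remain attached, and exclude a dead-cell dye, while showing no Hoechst-visible nucleus. Any program that grows outlines from nuclei silently omits that cell, and may split another with a fragmented nucleus into several. Under a harsh treatment, about half the cells can be missed. That estimate rests on narrow evidence, so pilot your own compounds. If nearly every body has one nucleus under all treatments, the default program is adequate. Otherwise, proceed as follows.

1. Stain live cells for 30 minutes with 2 µM calcein-AM and 4 µM ethidium homodimer-1, including 5 µg/mL Hoechst 33342 for the final 8 minutes. Acquire brightfield too.
2. Define cells from calcein with nuclear seeding switched off. This step matters most, because it decides which cells enter the data. Add ethidium-positive cells and flag bodies seen only in brightfield. Do not filter by roundness, since affected cells may be thin.
3. Enter one row per body. Record inseparable clusters as colonies, with their own counts and sizes.
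4. Segment DNA separately, setting thresholds from background and vehicle cells at matching focus. Inspect treated wells before choosing a debris cutoff, so that small fragments survive it.
5. Assign DNA pieces to their enclosing bodies. Record fragment count, total nuclear area, and a status of intact, fragmented or undetectable. For undetectable nuclei, keep the row and leave size and shape missing.
6. Report each well's total cells, fragmented fraction, and f, the number without detectable nuclei divided by the total. Always show nuclear measurements beside f.
7. Compare with blinded manual body counts in every condition. Confirm that vehicle gives f near zero, focus through rounded cells, and image undyed, treated wells for compound fluorescence.

Absent signal could reflect quenching, altered uptake or efflux, so follow up with a different DNA dye after fixation. Calcein retention does not establish that a cell can divide.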